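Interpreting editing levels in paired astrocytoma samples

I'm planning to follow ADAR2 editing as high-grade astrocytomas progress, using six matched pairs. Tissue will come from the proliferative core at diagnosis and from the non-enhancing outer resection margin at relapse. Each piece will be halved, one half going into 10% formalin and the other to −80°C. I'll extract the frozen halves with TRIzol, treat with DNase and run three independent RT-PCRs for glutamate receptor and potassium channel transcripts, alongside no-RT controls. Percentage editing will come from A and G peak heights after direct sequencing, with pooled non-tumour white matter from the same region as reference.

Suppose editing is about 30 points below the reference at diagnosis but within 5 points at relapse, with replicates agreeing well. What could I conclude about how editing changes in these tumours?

Your two samples differ in location as well as time. The core is usually mostly tumour, whereas the non-enhancing margin is often brain with scattered infiltrating cells. Sequencing peaks average over all the transcripts present, so normal tissue pulls the value towards your reference.

If the tumour cells stayed 30 points low, you would read within 5 points once normal cells supplied 25/30, or about 83%, of the target transcripts. A margin with 10–20% tumour cells would do roughly that at equal expression. Neurons and normal glia may also express these transcripts more strongly than tumour does. At an illustrative tenfold difference, just one-third normal cells would suffice. Dilution could therefore easily explain the whole shift, and your replicates would agree because they share the same RNA.

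You could conclude that the diagnostic cores are under-edited relative to white matter, but not that editing recovers at relapse. The likeliest reading is that you sampled mostly non-tumour RNA the second time. Have the formalin halves scored for tumour content, ideally with a marker such as IDH1 R132H where applicable. To test progression, compare tumour-rich core at both times, or microdissect or sort the tumour cells.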